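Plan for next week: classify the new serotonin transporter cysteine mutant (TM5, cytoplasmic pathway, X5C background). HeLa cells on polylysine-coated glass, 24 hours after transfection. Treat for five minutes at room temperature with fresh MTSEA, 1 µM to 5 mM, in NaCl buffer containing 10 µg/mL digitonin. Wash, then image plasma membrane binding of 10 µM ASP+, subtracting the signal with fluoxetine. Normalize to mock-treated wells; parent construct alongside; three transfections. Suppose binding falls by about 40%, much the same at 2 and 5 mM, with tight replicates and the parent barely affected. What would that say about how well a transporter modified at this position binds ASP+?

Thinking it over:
My temptation would be to call the plateau complete modification and say that the modified transporter keeps 60% of its binding. That requires every transporter I image to be carrying the adduct. Reagent shortage seems unlikely, since fresh MTSEA survives five minutes well enough, and a slow reaction would go further at 5 mM than at 2 mM. The parent also argues against general damage or attack on the remaining cysteines.

Could unmodified protein arrive from inside after the wash? MTSEA crosses membranes, so internal transporters should have been exposed too, and trafficking in permeabilized cells at room temperature should be slight. That would hardly supply over half my signal.

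But the adduct is a disulfide facing the cytoplasm, and it has to last until imaging. Five minutes in 10 µg/mL digitonin is mild and may open only some cells. Those would lose their glutathione and stay modified. Cells that remain sealed keep their enzymes and NADPH, so once MTSEA is washed away they could regenerate thiols and strip the adduct off. They would also retain the gradients that drive ASP+ uptake, adding fluoxetine-sensitive fluorescence near the membrane. Millimolar MTSEA might overwhelm that recovery, but I cannot assume so. A sealed fraction set by the digitonin could give the same plateau at both doses, with tight replicates, even if modification abolished binding. My parent control would not reveal this.

Even with uniform labeling, one ASP+ concentration cannot distinguish weaker affinity from fewer available sites or dimmer bound dye, so 60% would describe signal at 10 µM only.

I would therefore classify the cysteine as reactive and leave the modified transporter's binding unassigned. A mixed population is a real risk, though I would not call it more likely than true partial inhibition. I'll add a far-red impermeant nuclear stain and score treated and mock cells individually. If the stained cells themselves retain about 60%, I'll accept partial inhibition, whereas near-zero binding there would mean the average misled me.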